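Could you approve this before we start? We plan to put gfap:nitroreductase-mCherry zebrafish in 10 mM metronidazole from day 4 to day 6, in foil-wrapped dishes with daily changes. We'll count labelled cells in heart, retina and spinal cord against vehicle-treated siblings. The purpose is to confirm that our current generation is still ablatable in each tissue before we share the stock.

One treatment will strike several populations together here. That causes trouble when a downstream effect has to be traced to just one of them. If you were attributing a faster heartbeat to cardiac glia, neural damage would confound it, and I'd suggest caudal vein injection, which can deplete the heart without detectably affecting the retina.

But you want to see killing in every tissue, and you're counting each directly. Immersion exposes both cardiac and neural cells, which is exactly what this test requires. Go ahead with the bath, use identical imaging settings for both groups, and report the loss separately for each organ.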